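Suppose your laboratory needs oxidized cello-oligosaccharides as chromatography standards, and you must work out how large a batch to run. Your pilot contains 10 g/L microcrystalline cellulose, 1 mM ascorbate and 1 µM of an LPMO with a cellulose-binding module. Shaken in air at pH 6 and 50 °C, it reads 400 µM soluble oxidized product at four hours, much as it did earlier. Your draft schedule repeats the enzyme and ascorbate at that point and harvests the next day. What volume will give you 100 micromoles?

The volume is the amount you need divided by the concentration you can recover, and that concentration depends on what you add at four hours. Your draft assumes the ascorbate is gone. But an LPMO can stop working while reductant and cellulose are still available. Then enzyme alone restarts it, and extra ascorbate can shrink your harvest, probably by making peroxide that injures the new enzyme.

So settle the addition first. Begin by confirming that two time points, say two and four hours, agree.

Next, divide product by starting ascorbate. You spend about one ascorbate per cleavage, so a value near one suggests exhaustion. Yours is 0.4, which leaves room. It proves nothing yet, because side reactions consume ascorbate and some oxidized sites stay on the solid. An enzyme with a binding module can release nine tenths of its products at this loading, while others release far less.

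Now comes the step that decides it. Split the stalled suspension into five tubes. Give the first fresh copper-loaded enzyme, the second ascorbate, the third both, the fourth cellulose and ascorbate, and the fifth nothing. Use the original doses. Incubate for about 20 hours, filter, treat the soluble products with an endoglucanase, and measure oxidized dimers and trimers by chromatography. Correct for dilution and subtract the fifth tube.

If tube one restarts while two and four stay flat, your enzyme had been inactivated. Keep ascorbate in the schedule only if tube three beats tube one. We know this behaviour for very few enzymes, so let your own tubes decide, and repeat the test before any later addition.

Finally, take the total product concentration in the winning tube. Divide 100 micromoles by that figure in micromoles per litre, then divide by the fraction you recover in purification. That is your batch volume in litres.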